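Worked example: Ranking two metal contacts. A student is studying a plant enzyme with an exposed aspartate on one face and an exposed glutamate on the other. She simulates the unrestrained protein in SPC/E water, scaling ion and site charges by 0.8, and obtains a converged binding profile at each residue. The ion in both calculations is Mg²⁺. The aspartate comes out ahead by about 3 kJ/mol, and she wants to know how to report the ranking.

A gap of this size deserves suspicion when it separates magnesium from calcium and both were scaled by 0.8. That factor can underbind Ca²⁺ at a carboxylate while treating Mg²⁺ acceptably, so the ions need separate calibration against acetate before they are compared.

Here, however, both profiles describe magnesium. No calcium parameter enters the difference, and 0.8 is a reasonable factor for the ion she used. She should keep it at both residues and carry out the ordinary analysis.

For each site, she obtains the reweighted bound and unbound populations, Pb and Pu, and the accessible unbound volume, Vu. She then calculates ΔG° = −RT ln(Pb/Pu) − RT ln(Vu/1.661 nm³) + RT ln(γion·γsite/γcomplex), where each γ is an activity coefficient. The same bound-state cutoff should serve for both sites, and she should check that moving it modestly preserves their order.

If the gap clearly exceeds the variation between independent runs, she can report that the model predicts stronger magnesium binding at the aspartate, with that uncertainty stated.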